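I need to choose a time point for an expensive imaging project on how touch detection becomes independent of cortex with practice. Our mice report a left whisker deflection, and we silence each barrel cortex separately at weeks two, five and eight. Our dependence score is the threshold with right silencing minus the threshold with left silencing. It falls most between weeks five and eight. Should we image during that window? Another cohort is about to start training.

Use the new cohort to check the score before committing. Silencing right cortex can make these mice say "no" more readily, while silencing left cortex can make them say "yes". Your score sums both biases with any sensory loss. It could therefore fall because practiced mice are harder to bias, with no change in how they use cortical evidence.

At each stage, interleave right, left and simultaneous bilateral silencing with laser-off trials, covering the full amplitude range and catch trials. Hold light per hemisphere constant, and record to ensure suppression stays comparable over the weeks.

Regress choices on amplitude logistically. First ask whether the opposite unilateral changes in intercept and false alarms disappear when both sides are silenced. Reports from different groups conflict, so confirm this at every stage. Where it holds, redefine dependence as laser-off slope minus bilateral slope. Refitting your old unilateral data cannot substitute for this.

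Image where that new measure declines. It may be small from the outset, so if its uncertainty hides any trend, you do not yet have grounds for choosing a window.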